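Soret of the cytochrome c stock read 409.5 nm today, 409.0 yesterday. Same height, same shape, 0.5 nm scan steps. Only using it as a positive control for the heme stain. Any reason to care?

No. A 0.5 nm difference is a single scan step, and the top of the Soret band is flat enough for slight noise to decide which point reads highest. Both values fit oxidized cytochrome c, and the unchanged height and shape say the stock is fine. The stain only needs the covalently attached heme, so load the usual amount and carry on.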